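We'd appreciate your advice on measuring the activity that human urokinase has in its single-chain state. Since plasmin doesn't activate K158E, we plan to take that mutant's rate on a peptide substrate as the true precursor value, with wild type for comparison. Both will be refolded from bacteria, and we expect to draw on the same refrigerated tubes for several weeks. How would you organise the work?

Put 10 mM benzamidine in both tubes on the day you purify them, including the mutant's. With no inhibitor, a month at 4 °C leaves refolded wild type about ten times more active, because two-chain enzyme keeps activating precursor. K158E's measured activity also increases, by roughly a tenth as much in absolute terms. Plasmin resistance therefore doesn't make a stored sample's rate the true precursor value.

On each assay day, remove the benzamidine from one portion by size exclusion, as carryover slows the reaction. Measure straight away at 37 °C and pH 7.4, using 100 nM protein and 50 µM S-2444.

How well this protects a stock isn't established, so compare your first and last days at equal, inhibitor-free protein concentrations. Do several independent runs, subtract blanks, and normalise to two-chain enzyme. A rise beyond the scatter tells you storage is contributing.

Even fresh material could contain enough two-chain enzyme to dominate, and the column won't separate it. Publish the K158E rate as a ceiling on that precursor's own activity.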